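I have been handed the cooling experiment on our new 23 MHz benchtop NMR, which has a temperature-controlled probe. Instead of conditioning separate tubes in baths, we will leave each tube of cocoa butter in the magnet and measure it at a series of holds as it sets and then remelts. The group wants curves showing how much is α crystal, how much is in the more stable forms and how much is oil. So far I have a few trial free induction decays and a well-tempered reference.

My first thought is to give each phase one function: a Gaussian for α, a damped sinc for β/β′ and a liquid term. But a single sinc probably cannot describe real β/β′ crystals, and the Gaussian takes what is left. I could get a fifth or so of the signal as nonexistent α, and the wrong dominant form during remelting. Changing the probe does not remove that problem.

So at each hold I will record about 100 µs of free induction decay (FID), followed by CPMG echoes until the oil signal has decayed. The echoes help tell semisolid from liquid. I will fit the joined decay by non-negative least squares, solving only for the amplitudes of these terms:

- α gets exp[−½(t/T)²], with 20 linearly spaced T values confined to 11–13 µs.
- β/β′ gets exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values over 0.145–0.190 rad/µs.
- β/β′ also gets exp(−t/T), with 100 log-spaced values over 17–45 µs.
- Semisolid gets 100 log-spaced exponentials from 50 µs to 2 ms.
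- Liquid gets another 100 from 2 ms to 1.2 s.

I need B for this instrument, so I will minimise the residuals on the tempered reference and then freeze it, expecting 0.060–0.067 µs⁻¹. Each fraction is its class's summed amplitude over the total, with both β/β′ families pooled and semisolid listed separately.

As a check, I will fit the FID alone to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters free and positive. M₂ = 1/T² + A²/3 should be near 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′.

I want replicate tubes, because scatter can reach several percentage points when little solid remains. The curves will be semi-quantitative and cannot split β from β′. These windows have little validation, so I will check representative holds by X-ray diffraction.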